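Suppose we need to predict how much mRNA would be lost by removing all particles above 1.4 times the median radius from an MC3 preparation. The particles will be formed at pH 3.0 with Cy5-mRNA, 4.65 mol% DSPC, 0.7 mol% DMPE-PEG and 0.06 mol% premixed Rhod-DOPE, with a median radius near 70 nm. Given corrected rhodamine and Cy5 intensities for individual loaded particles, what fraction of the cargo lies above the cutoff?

Each spot sums the emission from a whole particle. Here both rhodamine, R, and cargo, C, grow approximately with volume:

R ≈ ar³ and C ≈ br³.

Thus C/R is nearly constant, and r/r_median = (R/R_median)^(1/3). The cutoff becomes 1.4³, or about 2.74 times median brightness.

An area law would put it at 1.4² = 1.96 and overestimate the loss. That law suits 0.35 mol% Atto-488-DMPE-PEG substituted for half the PEG-lipid.

Sum Cy5 over spots exceeding 2.74 times median rhodamine, and divide by total Cy5.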